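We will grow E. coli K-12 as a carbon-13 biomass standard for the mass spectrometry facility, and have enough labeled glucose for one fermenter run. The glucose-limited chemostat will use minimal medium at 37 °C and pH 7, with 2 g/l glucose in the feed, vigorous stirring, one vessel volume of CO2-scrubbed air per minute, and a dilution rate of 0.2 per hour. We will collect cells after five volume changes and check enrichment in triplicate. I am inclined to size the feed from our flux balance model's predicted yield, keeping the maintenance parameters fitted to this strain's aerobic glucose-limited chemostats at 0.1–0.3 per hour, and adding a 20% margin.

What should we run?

With only one run's worth of label, the tempting worry is that a model yield will leave you short. Flux balance predictions can be badly off when maintenance is borrowed from other conditions, but yours was fitted to this strain in aerobic, glucose-limited chemostats, and 0.2 per hour sits in the middle of that range. Acetate overflow is unlikely at that rate, and roughly 0.8–1 g/l of biomass should not strain the oxygen supply with vigorous stirring.

What is new in this run is the heavier glucose and, presumably, the scrubbed air. Carbon-13 slows some reactions slightly, but the pump sets the growth rate, and the roughly 3% fewer moles per gram of glucose is small beside your margin. Scrubbing deserves more thought, because E. coli needs bicarbonate for carboxylation. At steady state, though, I estimate that respiration will put about 0.2–0.3% CO2 in the exhaust, several times the level in room air. A sparse inoculum might lag, but an established culture should supply itself, and with labeled CO2.

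Unlabeled carbon carried over from startup could also compromise the standard. Even if the culture began entirely unlabeled, five volume changes would leave only about 0.7% of the original biomass, comparable to the carbon-12 in typical 99% glucose. Since you will measure enrichment, the facility will know the actual value. The triplicates will describe the precision of that measurement for this batch, which is all a single reference material needs.

I would run it as proposed, sizing the feed from the model with the 20% margin. The five volume changes will take 25 hours and use 10 g of glucose per liter of working volume, before startup and any further collection. I am fairly confident that a pilot would tell you little that your fitted chemostats have not.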